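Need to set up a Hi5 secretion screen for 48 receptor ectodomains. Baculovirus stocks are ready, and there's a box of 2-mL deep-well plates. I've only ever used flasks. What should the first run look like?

Make the first run a pilot with about six constructs, including a known secretor, alongside uninfected wells and a flask of that same control. Keeping cells suspended and aerated is the main change from flasks, so establish that before screening all 48.

- Check your well shape and shaker orbit. For round, U-bottom wells on a 3 mm orbit, shake at about 1,200 rpm, since Hi5 tend to settle and grow poorly below that. Don't slow down after infection, because swollen cells sink faster. Square wells and other orbits need their own check, with 300 to 350 rpm a first guess for square wells on a 25 to 50 mm orbit.
- Use 0.5 mL of log-phase Hi5 at 1 million cells/mL in serum-free medium at 27 °C.
- Use a breathable seal, humidify, and fill the perimeter with medium to limit evaporation.
- Try virus at 0.5, 2 and 5% by volume in duplicate, with separate plates for 48 and 72 hours.
- Check infected wells for sediment as soon as shaking stops, and confirm the seal is dry.
- Spin at 500 g for 10 minutes, then run supernatants and pellets on an anti-tag Western to distinguish poor secretion from poor expression.

If nothing settles, uninfected cells stay above 90% viable and the control approaches its flask yield, run all 48 on duplicate plates using the best conditions. If cells settle or your shaker is too slow, switch to 24-deep-well blocks with 3 mL at about 250 rpm.

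For nickel pulldowns, use a stripping-resistant resin such as Ni Sepharose excel, because insect medium leaches nickel from ordinary resin. Expect glycosylated ectodomains to run above their predicted size.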